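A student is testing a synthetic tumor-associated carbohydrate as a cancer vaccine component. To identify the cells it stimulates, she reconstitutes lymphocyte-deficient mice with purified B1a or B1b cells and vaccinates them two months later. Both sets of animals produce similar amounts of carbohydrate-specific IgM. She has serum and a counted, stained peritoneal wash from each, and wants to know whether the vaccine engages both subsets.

Question 1. Why do the matching titers leave her question open?

Answer. Animals given B1a cells may now also carry B1b cells, through CD5 loss or contaminant outgrowth. One subset could thus supply the antibody in both sets, which normalizing to all B cells would not reveal.

Question 2. What should she calculate?

Answer. She needs both subset counts for every animal. She gates B1 cells without CD5, divides them by CD5 using controls, and multiplies each fraction of live cells by the live wash count. She then plots specific IgM against each count, calculates Spearman correlations and inspects trends within each set. Since evidence for the shift is sparse and inconsistent across laboratories, these counts also test whether it happened at all.

Question 3. What if IgM follows B1b counts in both sets?

Answer. That suggests CD5-negative cells drive this response, provided total B1 number predicts it less well. It does not establish their ancestry. Activated cells may lose CD5 and migrate, so she should also examine unvaccinated recipients and count splenic antibody-secreting cells.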